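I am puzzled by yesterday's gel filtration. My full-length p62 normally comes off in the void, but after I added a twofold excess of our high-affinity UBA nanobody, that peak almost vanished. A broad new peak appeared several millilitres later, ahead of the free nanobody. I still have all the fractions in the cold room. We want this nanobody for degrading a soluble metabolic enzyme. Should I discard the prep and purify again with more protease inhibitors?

Keep those fractions, because the new peak may be your complex. A UBA binder can disassemble p62 without any change to its PB1 domain, and the size lost dwarfs the nanobody's mass.

First run gels across the entire profile. Full-length p62 recovered in the later peak, together with nanobody, points to disassembly. Fragments would indicate proteolysis, and missing material would suggest precipitation.

Next run p62 K7A/D69A, which oligomerizes poorly, and repeat your mixture as a titration, with each partner also run alone. Look for p62 moving to the mutant's position or just ahead of it, without assuming that this means monomers. Confirm the loss of large particles by negative-stain electron microscopy, since this behaviour is documented for just one nanobody.

If it holds, your enzyme is a doubtful target. Dispersed p62 needs densely clustered cargo to concentrate its LC3-interacting motifs. Compare soluble and organelle-bound reporters, using a direct fusion of p62 to the targeting module as the positive control, and start screening for a binder that preserves assembly.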